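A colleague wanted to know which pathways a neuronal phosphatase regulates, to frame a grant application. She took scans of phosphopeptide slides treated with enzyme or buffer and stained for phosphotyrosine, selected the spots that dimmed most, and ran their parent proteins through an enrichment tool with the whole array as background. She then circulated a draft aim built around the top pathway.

The enrichment assumes that dimmed spots lost phosphate, which these scans cannot establish. Enzyme stuck to related peptides could obstruct the antibody and produce an equally convincing pathway. She should test a concentration-matched inactive mutant, remembering that shared hits may be trapped substrates. She should also probe for adhering enzyme and see whether urea stripping, applied to both slides before staining, restores signal. Most importantly, leading peptides must form product in solution, measured by HPLC. She can then redo the enrichment. Meanwhile, the aim should describe its proteins as candidates.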